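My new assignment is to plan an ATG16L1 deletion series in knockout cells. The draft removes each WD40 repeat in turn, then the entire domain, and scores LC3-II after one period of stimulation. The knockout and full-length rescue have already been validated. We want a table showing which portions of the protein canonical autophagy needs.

I can see this producing a confusing table in which every repeat is essential but the domain is dispensable. Any missing repeat breaks the same propeller, and the remnant can disable the rest of the protein, including FIP200 binding at an untouched site. Lipidation should then be nearly absent, so seven failures would map nothing.

Calling the domain dispensable could also be wrong. Without it, cells may respond hours late and turn over little protein at rest.

My table needs separate columns for speed and basal degradation. For speed, I will stimulate stable, expression-matched lines for 0, 1, 3, 6 and 12 hours, plus 24 for Torin1. Each entry will be the gain in loading-normalized LC3-II caused by bafilomycin. For degradation, I will compare label retention across untreated lines 12 hours after an 18-hour azidohomoalanine pulse and two-hour chase.

Findings on whole-domain loss vary between labs, and most repeat deletions have had little testing. I will check the pattern with a small pilot before cloning everything.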